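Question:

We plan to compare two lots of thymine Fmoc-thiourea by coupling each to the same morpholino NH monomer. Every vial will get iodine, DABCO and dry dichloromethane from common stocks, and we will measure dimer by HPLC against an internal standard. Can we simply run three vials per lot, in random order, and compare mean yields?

Best answer: I checked first whether your base could consume the intermediate you are trying to measure through its product. A second taker for a limited resource depresses the first one's score. In peptide database searches, for example, wrong sequences can win spectra away from the right ones.

In this coupling, that requires a base with an NH, so that it can turn the carbodiimide into a stable guanidine. 2,2,6,6-Tetramethylpiperidine does so despite its bulk, and its adducts become the chief side products with morpholino amines. That is why people replace it with a large excess of N-ethylmorpholine, which improves yield and preserves Fmoc.

Both of DABCO's nitrogens are tertiary, however, so the necessary NH is missing. You need no control for base adducts. Run your randomised triplicates and report the difference in means with its uncertainty.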